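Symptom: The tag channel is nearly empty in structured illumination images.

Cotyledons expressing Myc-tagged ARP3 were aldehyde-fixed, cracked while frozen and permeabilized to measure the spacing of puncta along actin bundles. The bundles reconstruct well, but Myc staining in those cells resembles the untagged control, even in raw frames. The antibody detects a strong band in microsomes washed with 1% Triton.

Suspect extraction during staining. Aldehydes alone can leave ARP2/3 free to wash out, however firmly it pellets with microsomes, and longer exposures cannot recover it.

Start again with fresh cotyledons. Apply the crosslinker MBS at 400 µM for 20 minutes, followed by 200 µM MBS plus 2% formaldehyde and 0.5% glutaraldehyde for one hour. Make both baths in amine-free, thiol-free PIPES buffer containing EGTA, magnesium and 0.05% Triton. You can then permeabilize with 0.1% Triton. Saponin alone is an unproven substitute. This remedy has limited documentation, so verify it against an MBS-free sample.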